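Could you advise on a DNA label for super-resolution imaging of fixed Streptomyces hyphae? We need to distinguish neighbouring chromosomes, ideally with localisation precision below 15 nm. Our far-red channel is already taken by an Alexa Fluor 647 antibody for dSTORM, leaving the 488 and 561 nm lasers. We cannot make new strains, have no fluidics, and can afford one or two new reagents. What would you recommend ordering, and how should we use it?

I would get JF549-Hoechst and use it for PAINT with the 561 nm laser. It binds DNA transiently and is replenished from solution, so it needs no genetics or fluidics, and precision below 15 nm is realistic. Check availability first, as you may need to request it from the Lavis lab at Janelia. Hoechst prefers AT-rich sites, so expect fewer events on GC-rich Streptomyces DNA and allow longer acquisitions. If you need them, spend the second purchase on 100 nm TetraSpeck beads for drift correction and channel alignment.

Grow hyphae against #1.5 coverslips so they lie flat, and keep the fixation and lysozyme treatment that work for your antibody. Postfix for 10 minutes in 2% formaldehyde after staining, and leave out DAPI and mounting medium. Record Alexa Fluor 647 first, since strong 561 nm light can bleach it.

Use one buffer for both channels so that you needn't touch the sample: fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA, with the probe included. It supports Alexa Fluor 647 dSTORM without an oxygen scavenger, and the probe tends to be brighter in it than in PBS, with no shortening of binding events. The gain may differ in Streptomyces, so compare photons per frame in both on a spare sample. If the channels do need different buffers, exchange by pipette with the chamber clamped.

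Start at about 0.5 nM and adjust between 0.1 and 5 nM until events are well separated. Use HILO illumination at roughly 1 kW/cm², with 20 to 30 ms exposures to suit the brief binding events, for 30,000 to 60,000 frames. Check the precision with NeNA, then merge consecutive localisations. If nucleoids stay sparse as background rises, improve permeabilisation before adding more probe.

If you can't obtain the conjugate, SYTOX Orange is the easily purchased alternative for 561 nm. Start at 0.1 to 1 nM in an oxygen-scavenging buffer, and treat with RNase A because it also binds RNA. JF503-Hoechst, in the same Tris and MEA buffer, is the option if you want to keep 561 nm free, though autofluorescence is usually worse at 488 nm.

Include sporulating aerial hyphae as a positive control, since their chromosomes are regularly spaced. In vegetative hyphae, neighbouring chromosomes often overlap and may not separate at any precision. Counting those would need an origin marker, such as oriC FISH.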